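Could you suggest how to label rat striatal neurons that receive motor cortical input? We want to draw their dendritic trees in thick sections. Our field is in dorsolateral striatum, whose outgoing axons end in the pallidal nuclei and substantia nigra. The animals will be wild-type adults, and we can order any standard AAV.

Identifying targets with a traveling label becomes ambiguous if it can also reach them backward, along their own axons. That requires those axons to enter the injection site. They do when AAV1 is placed in the external globus pallidus. Even there, striatal labeling appears mainly anterograde, though results vary among labs, and you should check any such injection against terminal and retrograde tracer distributions.

Your source, however, is motor cortex, where striatal neurons send no axons. With no backward route, you can use the standard approach without that comparison. Inject high-titer AAV1-Flpo into motor cortex, follow with a Flp-dependent fluorescent reporter in dorsolateral striatum a week later, and wait more than two weeks. Then draw well-isolated cells, describing them as putative cortical recipients.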